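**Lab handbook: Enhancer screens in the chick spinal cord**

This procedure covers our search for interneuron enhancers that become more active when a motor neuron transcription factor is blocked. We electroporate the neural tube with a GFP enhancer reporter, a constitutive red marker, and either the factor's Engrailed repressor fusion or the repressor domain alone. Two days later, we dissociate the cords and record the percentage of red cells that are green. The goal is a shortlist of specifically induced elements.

1. **Include a reference enhancer from an unrelated spinal cell type, in the same backbone.** Repressor fusions can raise unrelated reporters about two- to fourfold above repressor alone, so significance by itself overcalls. That estimate comes from limited retinal work, and we must measure ours.
2. **Check the reference.** It needs countable signal, and the factor must not control it or its cell type. Otherwise it misstates the background. Use several when possible.
3. **Add enhancerless, known induced and known repressed reporters.** The first measures leakiness but can miss the general rise. The others should move oppositely.
4. **Run everything under both effectors.** Use about four embryos per condition in each of two experiments, because fold changes vary.
5. **Compute F, the fusion mean divided by the repressor-only mean, then S = F(candidate)/F(reference).** This divides out the shared rise.
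6. **Shortlist significant increases only when S is clearly above 1 twice.** Label reference-sized increases indistinguishable from background, since modest real responses may hide there.
7. **Inspect raw percentages.** High baselines cap F, and near-zero baselines destabilize it.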